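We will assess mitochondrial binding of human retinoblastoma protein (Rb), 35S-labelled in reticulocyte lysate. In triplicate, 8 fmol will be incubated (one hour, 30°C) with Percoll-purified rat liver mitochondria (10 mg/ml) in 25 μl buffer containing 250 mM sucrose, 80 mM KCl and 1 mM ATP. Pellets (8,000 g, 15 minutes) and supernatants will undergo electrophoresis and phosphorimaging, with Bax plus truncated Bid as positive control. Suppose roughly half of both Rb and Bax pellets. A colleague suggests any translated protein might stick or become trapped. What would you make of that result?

Bax tells me that these mitochondria can recruit a known partner, but it would look just as good if Rb reached the pellet for some trivial reason. So I want to know whether any such route could carry half the input.

Trapping is easy to size. Each reaction contains 250 µg of mitochondrial protein, which should give a pellet holding roughly 1 µl of liquid, perhaps 2 µl if poorly drained. Out of 25 µl, that traps about 4 to 8% of a soluble protein. Reaching 50% would require leaving half the reaction behind.

General stickiness deserves more thought, since 8 fmol is tiny beside that much membrane. However, the label comes with a vast excess of lysate proteins competing for indiscriminate sites, and 80 mM KCl weakens casual electrostatic binding. Soluble translation products generally stay mostly in the supernatant under such conditions, which is why this format works for targeting assays. I would roughly expect a background of 5 to 15%, well short of half.

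The remaining route is aggregation of Rb itself, a large protein held at 30°C for an hour. Bax couldn't reveal that. Still, Rb is at only about 0.3 nM in chaperone-rich lysate, and 8,000 g is too gentle to pellet ribosomes or small complexes. Half of it would have to enter very large aggregates, which is possible but not the likeliest explanation.

I would read the result as real association of Rb with mitochondria in vitro, probably well above background. To answer the colleague directly, I would run translated luciferase alongside and include Rb without mitochondria, expecting little in either pellet, and quantify the full-length bands. The result wouldn't by itself establish import, a particular receptor, or an affinity equal to that of Bax.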